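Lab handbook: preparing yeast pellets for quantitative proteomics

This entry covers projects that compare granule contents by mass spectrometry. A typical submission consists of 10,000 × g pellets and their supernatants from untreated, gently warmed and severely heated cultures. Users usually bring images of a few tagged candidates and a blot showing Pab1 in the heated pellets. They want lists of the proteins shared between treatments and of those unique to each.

The gently warmed culture needs special care, because its foci may release proteins during lysis. The spectrometer would then list those proteins as unique to severe heat. Pab1 can stay behind while others leave, so its blot cannot validate the preparation.

1. Halve every culture when treatment ends, and harvest one half at once. This half reveals stable associations.
2. Give the remainder 1% formaldehyde for 1 hour on ice. This is the decisive step, since it secures weak contacts before the cells break.
3. Add glycine to 0.1 M and wash, to stop further crosslinking.
4. Fractionate both sets alike, then heat at 95°C for 20 minutes in denaturing buffer, because crosslinks hinder peptide identification.
5. Compare pellet-to-supernatant ratios with equally processed untreated cells, because fixation also traps bystanders. If Pyk1 pellets, fix less and check for intact cells.
6. Remove proteins enriched in fixed, gently warmed cells from the severe-only list, because they may simply be loosely held. Image several of them, since support for this recovery method is still limited.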